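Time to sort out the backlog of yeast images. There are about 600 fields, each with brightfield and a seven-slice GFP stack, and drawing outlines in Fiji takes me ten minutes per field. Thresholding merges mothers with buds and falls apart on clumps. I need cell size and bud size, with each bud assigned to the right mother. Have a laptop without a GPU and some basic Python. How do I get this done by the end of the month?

Use a pretrained yeast segmentation network on the brightfield images. I'd start with YeaZ, which handles buds and clumps well and runs without a GPU.

1. Pick ten fields you've already outlined, including crowded ones, and tune the threshold and seed distance against those. If the masks are poor, try Cellpose 3 with cyto3. Cellpose-SAM is much slower on a laptop.
2. Time that trial, then batch everything, saving label masks. Even two minutes per field is only 20 hours, and Google Colab is a fallback.
3. Measure areas and axes with scikit-image's regionprops_table, convert to microns and exclude pairs touching the image edge.
4. Expand each mask by two pixels to find neighbors. Pair each candidate bud with a larger neighbor, starting with an area ratio below 0.7, and flag anything with several possible mothers or a similarly sized partner.
5. Review flagged pairs in napari, looking for a neck. The GFP slices can help if the signal marks the cytoplasm, membrane or neck. Leave unresolvable pairs unassigned and record how many there are per condition.
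6. Validate sizes and pairings on ten different fields, watching for missed tiny buds.

Allow a week for setup and another for running and review. If pairing remains unreliable, click mother and bud on the finished masks, which is still much faster than outlining.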